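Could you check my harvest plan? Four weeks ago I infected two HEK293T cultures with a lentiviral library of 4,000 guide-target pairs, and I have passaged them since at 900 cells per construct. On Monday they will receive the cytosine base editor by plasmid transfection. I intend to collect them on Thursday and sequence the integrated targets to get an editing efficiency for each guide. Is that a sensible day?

Yes, harvest on Thursday. Culture age becomes a concern when dividing cells express a cytosine editor continuously. From about three weeks, measured editing can fall and replicates can diverge, possibly because cells with little editor activity outgrow the rest. Your cells spent their four weeks without any editor and will have it for only three days, so that prolonged selection has had no chance to occur. Collect both cultures at about 72 hours, calculate each guide's efficiency as you normally would for a lentiviral library, and check that the replicates agree.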